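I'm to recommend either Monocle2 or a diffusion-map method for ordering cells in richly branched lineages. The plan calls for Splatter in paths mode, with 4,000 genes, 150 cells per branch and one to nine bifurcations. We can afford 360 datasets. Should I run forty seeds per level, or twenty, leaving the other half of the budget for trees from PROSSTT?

Most people would worry that big trees spread the cells too thinly, but ours get 150 per branch at any size.

What bothers me more is that I'd be marking answers against the instructions given to a generator, without knowing whether its output obeys them. If each new piece is placed without regard to the older pieces, adding more creates more chances for collisions. The test data then get worse just as the task gets harder, and the score can't tell me which mattered.

Here the pieces are branches. Where unrelated ones touch, a method may reasonably join them and be marked wrong. On limited evidence, Monocle2's ordering suffers much more from this than diffusion-map ordering does, so I could reject it for a fault in my data. Forty seeds would only make that bias look precise.

I'll split the budget, because Splatter's paths mode doesn't steer new branches away from old ones, and these short-circuits multiply with bifurcations. Before scoring, I'll colour embeddings by true branch and calculate the fraction of nearest-neighbour edges joining branches that share no branchpoint. That diagnostic is sensible but unvalidated. I'll compute it in normalized expression and in each embedding, since overlap everywhere points to the simulation. Levels where it's rare will make up the main comparison, with the rest reported separately. The PROSSTT trees get the same checks, and I'll recommend a method only if it leads on well-separated trees from both.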